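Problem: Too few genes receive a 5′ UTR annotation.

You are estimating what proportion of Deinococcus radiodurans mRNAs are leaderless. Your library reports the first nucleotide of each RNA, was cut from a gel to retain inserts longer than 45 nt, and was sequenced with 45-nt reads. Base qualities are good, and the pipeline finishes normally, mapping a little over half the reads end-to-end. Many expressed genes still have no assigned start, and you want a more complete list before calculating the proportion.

Look for 3′ adapter in the unmapped reads, using your actual primer tail as the query. Inserts well below a gel cutoff can make up half a library, and their adapter bases prevent alignment. Clip the adapter, keep the first base intact, and remap. For remaining failures, remove one 3′ base at a time until an exact match appears, stopping near 15 nt. Calculate the leaderless proportion separately by insert length, accepting inserts as short only when adapter follows. Sites supported solely by short products may not start complete mRNAs.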